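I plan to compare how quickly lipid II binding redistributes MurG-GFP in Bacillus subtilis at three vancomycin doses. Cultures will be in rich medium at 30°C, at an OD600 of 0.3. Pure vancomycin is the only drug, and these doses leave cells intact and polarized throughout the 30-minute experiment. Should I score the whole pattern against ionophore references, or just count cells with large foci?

Assigning a visible change to one cause goes wrong when a second route to it is open. For MurG, depolarization is such a route. Valinomycin clusters fluid membrane domains, probably through MreB, and creates large foci much as lipid II binders do. With an unknown compound, you would need to see whether small foci survived, vanished or gave way to cytosolic fluorescence.

That route requires a loss of potential, however, and your cells stay polarized. Their only treatment is a known lipid II binder, so there is no depolarization response to separate out.

Just count cells with large foci. Image each dose and an untreated control at the same intervals, apply a fixed size threshold, and compare the time courses across three independent cultures.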